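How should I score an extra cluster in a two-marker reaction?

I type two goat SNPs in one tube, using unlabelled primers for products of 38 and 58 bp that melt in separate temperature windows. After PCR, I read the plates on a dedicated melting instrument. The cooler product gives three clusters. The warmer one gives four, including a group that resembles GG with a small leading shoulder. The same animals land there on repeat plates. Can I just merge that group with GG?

Do not merge them, as they could be heterozygotes. Each product in your tube consists largely of primer sequence. When one chromosome differs under a primer, even at the 5' end, its amplification can lag. The curve then slides toward the homozygote of the well-matched allele, here GG. The shoulder shrinks because heteroduplexes make up 2p(1-p) of the product, where p is either allele's share. At 90:10, that is theoretically only 18%.

Your repeats make loading error unlikely, so hold those calls and sequence. Place new primers outside the warmer product to read about 500 bp from an odd goat, a typical heterozygote and a homozygote. The original product is useless for this because its primers erase the variation beneath them. Inspect both sites from end to end. Not every 5' mismatch matters, and evidence on them is sparse, but do not dismiss one for its position.

If a site varies, replace that primer pair and revalidate the combined reaction, sequencing animals from every cluster, including apparent GG.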